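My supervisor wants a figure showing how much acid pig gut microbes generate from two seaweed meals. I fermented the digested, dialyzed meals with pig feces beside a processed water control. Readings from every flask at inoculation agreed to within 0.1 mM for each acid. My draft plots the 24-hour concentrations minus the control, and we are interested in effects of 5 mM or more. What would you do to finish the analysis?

Keep your plot and add error bars that reflect variation in both the meal and control flasks.

The concern with dialyzed feeds is that leftover acids can raise the starting level and later pass for fermentation products. Here, every flask began within 0.1 mM of the others. Adjusting for that would shift an effect by at most a fiftieth of your 5 mM threshold. Endpoint subtraction is therefore adequate. Label the axis as net production relative to control, and mention the matching initial readings in the caption.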